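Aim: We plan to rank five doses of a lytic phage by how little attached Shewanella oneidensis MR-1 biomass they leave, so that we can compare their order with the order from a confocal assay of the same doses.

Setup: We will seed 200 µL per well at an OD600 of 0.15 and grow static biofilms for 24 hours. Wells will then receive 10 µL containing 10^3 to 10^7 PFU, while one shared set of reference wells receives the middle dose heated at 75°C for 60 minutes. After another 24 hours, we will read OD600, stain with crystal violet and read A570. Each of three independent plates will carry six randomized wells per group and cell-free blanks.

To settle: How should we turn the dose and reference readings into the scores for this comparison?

Our comparison concerns how much biomass remains attached, and blank-corrected A570 is already our measure of that. Dividing it by OD600 is customary when asking how much biofilm forms relative to growth, but here the phage changes the denominator too. A dose that halves the biofilm and cuts turbidity tenfold would appear five times worse. That could reorder the doses and create a false disagreement with the confocal assay.

The heated reference might also look troublesome. Some phage could survive heating, and lysate material could affect attachment, while the reference matches only the middle dose. Those issues would matter if we wanted the percentage removed specifically by infection. They cannot change the order within a plate, however, because subtracting the same number from all five doses, or dividing them by the same positive number, preserves their ranking. We therefore need no extra heated controls. We also gain little by dividing by the reference, since an unusually low value would give one plate too much weight when we combine them.

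Position effects should be spread across doses by randomization, and our blanks account for dye retained by the plastic. Crystal violet does stain matrix and dead cells, so some disagreement with confocal measurements may reflect what each method detects. Nor should we assume that more phage must leave less biomass, since amplification and resistant regrowth over 24 hours could flatten or reverse the trend.

We will subtract each plate's mean blank from its A570 readings, average the six wells per dose, and then average the three plate means to obtain each score, ranking from lowest to highest. The reference and OD600 readings will be reported alongside as context. Where doses swap order between plates, we will treat them as unresolved. We can be confident that this scores the quantity we set out to rank.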